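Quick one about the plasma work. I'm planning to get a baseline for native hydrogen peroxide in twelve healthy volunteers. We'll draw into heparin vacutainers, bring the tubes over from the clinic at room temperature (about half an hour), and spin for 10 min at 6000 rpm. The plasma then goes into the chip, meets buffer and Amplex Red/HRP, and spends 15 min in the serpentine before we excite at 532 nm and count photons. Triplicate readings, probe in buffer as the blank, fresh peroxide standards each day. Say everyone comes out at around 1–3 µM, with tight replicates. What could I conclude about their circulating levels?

Let's follow the peroxide from the needle. Heparin stops clotting but leaves catalase and peroxiredoxins working, and peroxide crosses readily into red cells. Its lifetime in whole blood is roughly seconds, so half an hour erases the starting amount. Meanwhile, tube contact and a hard spin can activate platelets and leukocytes or release haemoglobin, while plasma oxidases and autoxidation make fresh peroxide. Whatever reaches the chip reflects production and removal in the tube.

Next we add the reagents. Amplex Red/HRP traps peroxide continuously, so we accumulate whatever forms during those 15 minutes. Roughly 0.1 µM per minute would explain our whole reading. HRP can also oxidise plasma thiols and generate peroxide, while urate and ascorbate compete with the probe and albumin binds dye. Those reductants far exceed our apparent signal, so we can't assume buffer standards apply.

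Finally, we illuminate. Brief 532 nm exposure probably causes little probe photo-oxidation, but plasma has its own fluorescence, which our buffer blank misses. Tight triplicates would reproduce all these biases.

So we could report 1–3 µM peroxide-equivalent signal in processed plasma, but we couldn't infer circulating levels, even as a lower bound. Before recruiting, we should run catalase-treated plasma and no-probe blanks, vary the incubation time, and spike peroxide into both fresh blood and plasma. We should expect the blood spike to vanish. Even a catalase-sensitive signal could have formed after collection, so a native baseline needs validated trapping at the draw or measurement in situ.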